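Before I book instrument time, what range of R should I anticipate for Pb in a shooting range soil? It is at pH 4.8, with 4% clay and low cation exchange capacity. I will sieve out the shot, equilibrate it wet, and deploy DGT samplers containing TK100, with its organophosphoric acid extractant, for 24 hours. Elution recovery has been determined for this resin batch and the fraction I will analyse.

A wrong recovery factor is the standard worry with a less common resin, but you have measured your own. The less obvious issue is that capture here is a two-way trade. Reading uptake as natural replenishment works only if the thing traded back leaves the solids alone. Otherwise the instrument helps to feed itself.

Your layer returns protons to a soil with little clay to take them up, and sorbed Pb becomes more soluble as pH falls. Expect a high R, possibly above 1, even if the soil ordinarily gives up Pb slowly. You might then exaggerate the mobility of Pb across the range.

TK100 typically returns three to ten times the Chelex value, and weakly buffered soil shows the greatest gap. Acid mobilisation is the likely explanation, although it is unconfirmed. Book time for a matching set of Chelex samplers, and base your resupply estimate on them. Once measurement errors are excluded, a TK100 R above 1 signals mobilisation, but a lower one does not clear it. Save TK100 for Sr or isotope work.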